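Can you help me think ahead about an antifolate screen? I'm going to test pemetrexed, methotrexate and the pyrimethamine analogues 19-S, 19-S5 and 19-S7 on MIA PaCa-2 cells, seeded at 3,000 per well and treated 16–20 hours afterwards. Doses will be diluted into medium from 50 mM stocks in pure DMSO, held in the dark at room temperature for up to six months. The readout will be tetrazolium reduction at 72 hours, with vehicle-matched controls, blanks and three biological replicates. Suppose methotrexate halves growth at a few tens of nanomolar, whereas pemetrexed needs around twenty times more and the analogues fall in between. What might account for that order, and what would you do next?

I'd first wonder about those stocks, since pemetrexed can oxidize in solution. To create a twentyfold gap, though, about 95% would have to disappear while methotrexate survived. That seems unlikely in dark, capped DMSO, although smaller losses could shuffle closely ranked analogues.

Pharmacology explains the gap more easily. Methotrexate binds dihydrofolate reductase extremely tightly and starves cells of both thymidylate and purines. Pemetrexed mainly inhibits thymidylate synthase, depends heavily on polyglutamation, and is blunted by cellular folates and thymidine salvaged from serum. Cells blocked there can also enlarge and keep reducing tetrazolium, understating growth inhibition. The pyrimethamine analogues probably enter by diffusion and lack polyglutamate trapping, so intermediate potency seems reasonable.

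I'd therefore read the order as real under these culture conditions, reflecting target, uptake, retention and salvage. Next I'd repeat the curves in dialysed serum with thymidine, hypoxanthine, both or neither, using freshly dissolved drug alongside and confirming with cell counts. I expect pemetrexed to become more potent without serum thymidine and to be largely rescued by adding it back, whereas methotrexate should need both supplements. Each analogue's rescue pattern would then suggest its main target, which I'd confirm with purified enzymes.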